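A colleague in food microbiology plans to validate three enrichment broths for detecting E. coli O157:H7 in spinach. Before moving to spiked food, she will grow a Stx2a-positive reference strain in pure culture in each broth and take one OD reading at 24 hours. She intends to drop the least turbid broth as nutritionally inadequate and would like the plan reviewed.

A single reading cannot distinguish a broth that supports little growth from one in which cells grow well and then decline. Some K-12 lysogens of the O104:H4 Stx2a phage or its near relatives do the latter in plain LB, finishing at about 10–30% of their parent's OD, most likely through prophage induction. That has not been established for native O157:H7, and Stx2a phages differ: toxin-deleted 933W can be undetectable in uninduced K-12 cultures. Still, a check is worthwhile before she rejects a broth.

First, she should identify the phage her strain carries. Finding free phage would not by itself show that turbidity falls.

Second, under her usual O157 containment, she should record triplicate 24-hour curves in every broth, keeping samples of the exponential starter and final cultures. She should include a matched phage-free strain if one exists. Without it she can still see a fall from the peak, but has weaker grounds for blaming the prophage.

Third, she should boil 50 μL of each sample for 10 minutes and run qPCR for stx2a and gapA. With ΔCt = Ct(stx2a) − Ct(gapA), the fold change in phage copies per chromosome is 2^−(final ΔCt − starter ΔCt). This estimate is rough and supplies no cutoff for when induction costs yield.

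A clear fall with a rise in the thousands should be reported as a crash, probably from phage lysis. A fall with little or no rise calls for viable counts and microscopy to look for clumping or other death. Low yield without a fall justifies investigating metabolism if the ratio is flat or does not follow the shortfall across broths.

I recommend approving the plan with these additions. She should use final OD where the curve holds, and send any broth showing a decline on to the spiked-spinach detection test before judging it.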